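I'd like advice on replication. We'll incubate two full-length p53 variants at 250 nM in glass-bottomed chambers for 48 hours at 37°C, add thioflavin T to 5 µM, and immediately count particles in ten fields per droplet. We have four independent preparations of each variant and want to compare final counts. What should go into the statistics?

Before treating probe-based counts as native values, I ask whether the measuring reagent could have steered the process. In bacteria, for instance, a heavy dose of unlabelled metal added to follow an isotope's export can itself slow the isotope's loss. Such interference requires exposure while the process is running. With dilute p53, 10 µM thioflavin T during assembly suppresses aggregation, so live imaging starts at 1 µM.

Your aggregates spend all 48 hours growing without dye, and the stain cannot reach back into that period. Keep your 5 µM staining step. Average the fields within each droplet, reduce these to one value per preparation, and compare the variants with four replicates each.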